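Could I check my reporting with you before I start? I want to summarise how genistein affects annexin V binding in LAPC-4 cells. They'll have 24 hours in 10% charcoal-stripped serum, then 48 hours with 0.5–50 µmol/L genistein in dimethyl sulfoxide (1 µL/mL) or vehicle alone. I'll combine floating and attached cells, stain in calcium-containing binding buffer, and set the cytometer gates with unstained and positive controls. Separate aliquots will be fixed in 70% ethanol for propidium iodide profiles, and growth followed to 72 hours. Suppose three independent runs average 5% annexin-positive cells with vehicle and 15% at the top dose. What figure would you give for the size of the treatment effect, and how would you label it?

Going from 5% to 15% is a rise of 10 percentage points, or threefold. Could some of that be ruptured cells, which also bind annexin V? It could, but they still count towards annexin positivity, which is what you're reporting, so the figure holds. The distinction would matter only if you relabelled them as apoptotic. You're collecting the floaters and have a matched 0.1% DMSO control, so the comparison is fair.

I'd write: "Genistein (50 µmol/L, 48 hours) increased annexin V-positive cells by 10 percentage points over vehicle, from 5% to 15% (threefold; three independent experiments)," with a confidence interval calculated from the three within-run differences.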